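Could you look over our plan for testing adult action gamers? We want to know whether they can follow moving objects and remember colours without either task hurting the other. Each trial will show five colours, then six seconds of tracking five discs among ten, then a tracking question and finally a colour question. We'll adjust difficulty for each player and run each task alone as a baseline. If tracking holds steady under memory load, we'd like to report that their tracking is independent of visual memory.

Data like yours come from tracking during a memory delay. In that arrangement adults lose colour accuracy but often show no tracking cost, especially when tracking is reported first, and calibration does not cure the imbalance. Steady tracking would therefore be weak evidence of independence. I would rebuild the trial.

1. Calibrate each task alone to 70% correct, setting speed first and colour count second.
2. Show the colours and discs together for about 1.2 seconds, with the targets ringed.
3. Remove the rings, whiten the memory items and run the tracking period.
4. Stop the motion and present both probes together. Ring one disc, a target half the time, and restore the colours, changing one half the time.
5. Only then ask one randomly chosen question.

Include single-task blocks with identical displays, and collect about 250 responses per task and load from each player. Examine individuals as well as the group.

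Adults typically lose 10 to 20 percentage points on both tasks this way. That may reflect competition during encoding rather than shared storage, so if your gamers show both costs, report mutual interference.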